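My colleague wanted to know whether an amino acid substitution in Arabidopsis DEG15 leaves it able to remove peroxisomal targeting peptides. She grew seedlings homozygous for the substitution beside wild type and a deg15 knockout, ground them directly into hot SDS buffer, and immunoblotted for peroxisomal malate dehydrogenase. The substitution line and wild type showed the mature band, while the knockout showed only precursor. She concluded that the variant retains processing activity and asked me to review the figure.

Her conclusion is sound. A mature malate dehydrogenase band is misleading when the precursor has been mixed with a protease in a tube. Its junction is so easily cut that unrelated enzymes, or DEG15 acting as a general protease, produce the same band. A purified preparation must therefore prove itself on thiolase and citrate synthase precursors.

Here the cleavage took place inside seedlings, where maturation of this protein depends on DEG15. Her knockout lane confirms that the plant's other proteases do not take over the job, and extraction into hot SDS leaves little opportunity for cutting afterwards.

I therefore reviewed the figure as an ordinary immunoblot. The knockout marks the precursor position, the wild type marks the mature position, and the variant matches the wild type. Had processing been lost, she would have needed to check that the altered DEG15 accumulates before blaming its activity, but that question does not arise. She can report that the variant supports processing in plants, with her usual loading control and biological replicates.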